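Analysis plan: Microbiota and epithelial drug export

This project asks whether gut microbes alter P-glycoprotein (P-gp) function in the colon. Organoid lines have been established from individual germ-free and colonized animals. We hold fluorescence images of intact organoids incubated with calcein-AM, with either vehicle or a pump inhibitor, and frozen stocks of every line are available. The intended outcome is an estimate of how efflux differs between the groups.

The signal in these images arises when calcein-AM enters a cell and is hydrolyzed before it can diffuse away or be pumped out. Colonization can raise carboxylesterase expression far more than P-gp expression, so cells with more pump may still glow more brightly. Apical-in organoids also retain exported substrate in their lumens. The images therefore cannot rank the groups by efflux.

The inhibitor wells may not resolve this. With rate constants h for hydrolysis, p for pumping and d for passive escape, a simple model makes brightness proportional to h/(h + p + d). The inhibited-to-vehicle ratio is 1 + p/(h + d), so faster hydrolysis resembles weaker pumping there too, unless h is much smaller than d.

Our primary endpoint will therefore be directional transport of a substrate that requires no activation.

1. We will measure esterase and P-gp expression at the passage assayed, plus initial calcein-AM hydrolysis rates per unit lysate protein. Evidence for induction is limited and comes from tissue. These checks will flag confounding and will not serve as divisors for fluorescence.
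2. We will grow monolayers on permeable inserts, stain for P-gp and an apical marker, and verify barrier integrity in both groups.
3. We will follow digoxin transport in each direction, with and without tariquidar, which is more selective than cyclosporine A.
4. We will calculate permeability as (dQ/dt)/(A × C0), using the linear transport rate, membrane area and initial donor concentration. The efflux ratio is basolateral-to-apical permeability divided by apical-to-basolateral permeability, and it should approach one under inhibition.
5. We will compare inhibitor-sensitive efflux between groups without pooling animals. Any disagreement with apical P-gp abundance will be investigated before we draw conclusions.

The existing images will be reported as brightness measurements that cannot distinguish hydrolysis from export.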